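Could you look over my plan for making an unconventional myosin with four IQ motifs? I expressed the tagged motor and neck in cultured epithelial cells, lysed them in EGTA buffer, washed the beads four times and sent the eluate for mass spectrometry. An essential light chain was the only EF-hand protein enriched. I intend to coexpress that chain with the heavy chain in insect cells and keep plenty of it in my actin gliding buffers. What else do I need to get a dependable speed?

The usual approach gives every IQ motif to the enriched chain, but washed beads retain only what dissociates slowly. Calmodulin could fill most of your sites in the working motor and still vanish during EGTA washes. Flooding the assay with essential chain could then slow the motor, probably by competing for those sites. The first three steps matter most.

1. Repeat the pulldown in 1 mM EGTA and in 1 mM calcium, each against a construct lacking the IQ motifs. Keep hits from either buffer, and test calmodulin even if neither recovers it.

2. Coexpress heavy chain, essential chain and calmodulin, and include free calmodulin during purification.

3. Titrate the two chains into gliding assays in EGTA, separately and together, covering about 0–10 µM calmodulin. Fit rising curves to v = v0 + (vmax − v0)C/(EC50 + C), where C is added concentration, v0 is unsupplemented speed, vmax is the plateau and EC50 gives half the gain. Rescue suggests vacant sites. If calmodulin helps and extra essential chain opposes it, supply the essential chain only by coexpression and keep calmodulin saturating. If the motor is fully occupied and additions change nothing, omit them.

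4. Coexpress each motif, fused to a soluble carrier, with each candidate. Stoichiometric copurification locates a tight site, while a negative result is inconclusive.

5. Pellet the motor with actin and measure the light-chain ratio against purified standards of each. Get the total number from the complex's mass, using gentle crosslinking followed by size exclusion with multiangle light scattering. Heavy-chain amounts calibrated with albumin can mislead you.

6. Confirm that recruitment in cells requires the IQ motifs, since a nonnative set of chains can also give full speed.

Keep motility buffers calcium-free even if calcium improves recovery on beads, because it slows some myosins and can strip their calmodulin.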